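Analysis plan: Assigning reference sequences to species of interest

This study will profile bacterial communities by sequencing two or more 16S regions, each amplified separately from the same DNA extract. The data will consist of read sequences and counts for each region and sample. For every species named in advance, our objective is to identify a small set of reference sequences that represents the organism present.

Each region's counts arise from a separate PCR with its own preferences, followed by sequencing that introduces occasional errors. A joint mixture model nevertheless assumes that a reference contributes equally to all regions it amplifies, and it may add references to account for the discrepancies. We therefore expect joint reconstruction to improve average resolution while a substantial minority of species fare better with one region. The size of that minority is poorly established, so we will assess each target individually.

Every community will be reconstructed jointly and from each region alone under fixed settings. Within each run, we will pool all groups of indistinguishable references classified as the target, apportion each group's frequency equally among its members, and normalize within the species to obtain p. Ambiguity, defined as exp(−Σ p ln p), will be reported for all runs.

The least ambiguous run will supply provisional candidates. As this selection rule is unvalidated, we will check them against the remaining regions' reads and any available full-length Sanger sequences from isolates. Wherever the joint run is more ambiguous, we will examine regional count imbalances and added references that amplify in only one region.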